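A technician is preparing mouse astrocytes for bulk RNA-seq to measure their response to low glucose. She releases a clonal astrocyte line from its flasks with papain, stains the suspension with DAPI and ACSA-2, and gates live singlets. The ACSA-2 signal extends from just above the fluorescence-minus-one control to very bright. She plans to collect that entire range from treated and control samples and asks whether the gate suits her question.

A sorted sample contains the summed RNA of all its events. Foreign RNA therefore equals the number of contaminating events multiplied by their average RNA content. In dissociated adult brain, neuronal and endothelial material concentrates among ACSA-2-intermediate events, even after viability gating, so collecting only bright cells shrinks that product. Here the input is a clonal astrocyte line, with no neurons or vessels, so the product is zero at every staining intensity. She should collect all positive live singlets as planned, using the same gate for both conditions.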